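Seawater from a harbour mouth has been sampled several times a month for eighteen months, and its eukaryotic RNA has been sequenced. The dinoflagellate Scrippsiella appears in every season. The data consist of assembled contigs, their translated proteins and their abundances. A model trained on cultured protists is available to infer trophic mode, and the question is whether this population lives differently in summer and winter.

Let a(c,t) be the abundance of contig c in sample t. Let b(c,D) equal one if database D assigns that contig to the species, and zero otherwise. The expression of Pfam f is then

x(f,t,D) = Σ a(c,t) × b(c,D),

summed over contigs carrying f. The classifier sees only x, so a zero from biological silence is indistinguishable from a zero caused by a reference gap.

Although b is constant through time, the contigs it excludes may matter more in some months. Changing D can thus create or erase a seasonal switch. Bootstrapping perturbs only a, and moving the cutoff cannot supply missing references. To expose the dependence, we must vary D itself.

Choose two databases, such as EukProt and PhyloDB, checking coverage and adding transcriptomes for absent local taxa. Note common sources, which make b similar and agreement less informative. Obtain b from separate, identically configured searches, using best hits above 90% identity as an unvalidated first choice.

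Compute x for each species, sample and database. Keep the model's features, set missing values to zero and transform with the training scaler. Classify profiles satisfying its completeness criterion, such as over 800 expressed Pfams, and take monthly majorities per database. Plot the series alongside each other, separating insufficient data from disagreement. A switch unique to one is unresolved, so trace the contigs and features that differ.

Since both databases may omit the same genes, agreement needs a further check. Repeat the sum in transcripts per million, grouping by KEGG pathway. Compare photosynthesis and carbon fixation with digestion, fatty acid degradation and autophagy month by month, and weigh every call against these and known biology. Catabolism does not prove feeding, nor do absent mixotrophic calls disprove mixotrophy.

A predicted shift is reportable when it persists across D and fits the pathways, and only feeding measurements confirm it. This argument shows that reversals are possible, but evidence on their frequency remains scant.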